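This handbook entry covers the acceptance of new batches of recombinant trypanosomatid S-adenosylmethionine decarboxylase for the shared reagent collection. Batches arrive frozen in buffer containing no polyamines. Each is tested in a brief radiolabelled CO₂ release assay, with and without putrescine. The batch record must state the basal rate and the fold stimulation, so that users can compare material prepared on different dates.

A brief assay records only the activation reached so far, and millimolar putrescine appears to activate the T. brucei enzyme slowly.

1. Hold capped, substrate-free aliquots with and without 4 mM putrescine at 37°C for two hours, because immediate testing risks understating stimulation. Basal activity reportedly survives this unchanged.
2. Start with warmed substrate, maintaining putrescine to preserve activation, and take the ratio of blank-corrected linear rates.
3. Check both arms over 0–180 minutes, because the timing evidence is thin. Omit the hold if activation is instant, and shorten it if controls decay.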